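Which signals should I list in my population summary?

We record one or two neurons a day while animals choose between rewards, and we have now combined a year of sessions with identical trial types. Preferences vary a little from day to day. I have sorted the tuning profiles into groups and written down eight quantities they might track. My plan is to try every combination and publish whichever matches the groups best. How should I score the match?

Best answer: Use adjusted mutual information, but let it rank combinations of equal size, and settle the size another way.

The overall winner tends to be too short. If two quantities correlate, their neurons may land in a single group, especially when changing preferences spread the profiles out. The score also subtracts more for chance as you add variables, so including a real one can lower it.

First split your sessions into pools with similar preferences. Centre and normalise profiles and candidates, mirroring profiles if tuning can be negative. Obtain groups U from spherical k-means, trying several cluster counts, and groups V from each profile's most cosine-similar signed candidate. Calculate (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is their mutual information, E[MI] its chance level and H entropy. Average over pools, weighted by size.

For the size, keep adding regressors until the next explains under 5% more responses. Publish the winners at all sizes, note which recur across pools, and label the peak count conservative. Before calling the groups cell classes, compare them with category-free simulations.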